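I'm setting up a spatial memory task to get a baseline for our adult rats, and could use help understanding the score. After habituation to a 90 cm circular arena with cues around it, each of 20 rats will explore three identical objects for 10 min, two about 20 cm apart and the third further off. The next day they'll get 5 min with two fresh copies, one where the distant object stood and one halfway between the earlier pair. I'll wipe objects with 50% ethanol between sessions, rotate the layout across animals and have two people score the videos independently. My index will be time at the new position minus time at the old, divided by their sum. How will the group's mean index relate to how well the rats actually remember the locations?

The score relies on rats investigating whatever departs from their memory. Your new position is only about 10 cm from each earlier one, so a rat with a blurred memory may treat it as familiar, while one with a precise memory should find it novel.

Could dropping from three objects to two attract rats to that spot anyway? They might notice that a pair has become a single object, but this still requires remembering where the pair stood. A rat with no memory sees two identical fresh objects and has no reason to favour either. The change in number could add some preference, so it limits claims about exact spatial precision, but it is unlikely to create a positive score without spatial memory.

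Place or odour biases would have to favour the new position consistently. Rotation, fresh copies and cleaning make that unlikely, provided you also clean the floor and keep both test objects about equally far from the wall.

I would expect the mean to be a fair, indirect measure of the group's memory: near zero without usable retention and positive with it. For healthy adults, a rough expectation is 0.2 to 0.3, meaning 60 to 65% of object exploration at the new position. Test that mean against zero. It is not a percentage remembered, since curiosity also affects its size and even excellent memory will not give 1. Individual scores will be noisy, and a mean near zero could reflect memory too coarse for this spacing.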